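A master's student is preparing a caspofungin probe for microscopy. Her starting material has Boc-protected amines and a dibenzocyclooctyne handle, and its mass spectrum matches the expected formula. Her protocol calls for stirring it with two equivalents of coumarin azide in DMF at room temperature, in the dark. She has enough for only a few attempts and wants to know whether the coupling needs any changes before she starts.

**Question 1. When can a protected peptide of this kind obstruct its own labeling?**

It can do so when the coupling relies on a small amount of copper. Hydroxyls and amides remain exposed after Boc protection and may tie up the metal, leaving no product. Such reactions warrant a ligand like 2,2′-bipyridine at the start. Support for that precaution is limited and mixed, so its value should be checked in parallel reactions with and without it.

**Question 2. Does that concern apply to her reaction?**

No, it does not. Dibenzocyclooctyne is a strained alkyne, which reacts with azides without a catalyst. Her mixture contains no copper for the peptide to capture, and bipyridine would have nothing to do.

**Question 3. How should she proceed?**

She should follow the protocol as written and examine a sample by LC-MS after about two hours. The conjugate's neutral mass equals the alkyne mass plus the azide mass, and its peak should show coumarin absorbance. When the starting peptide has been consumed, she can purify as usual.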